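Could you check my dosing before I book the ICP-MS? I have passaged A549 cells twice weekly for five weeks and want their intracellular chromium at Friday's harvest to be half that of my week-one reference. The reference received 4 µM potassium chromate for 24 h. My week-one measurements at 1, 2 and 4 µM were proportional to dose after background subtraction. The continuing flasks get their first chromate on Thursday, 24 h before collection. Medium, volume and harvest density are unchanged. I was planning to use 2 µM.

Go ahead with 2 µM. A one-day calibration can mislead when cells have been grown and passaged in chromate for weeks, because their burden can settle well below the first day's value. Your flasks first meet chromate on Thursday, so you are comparing two 24 h exposures under the same conditions, and ordinary proportional scaling applies.

The calculation is new dose = reference dose × target burden / reference burden. That gives 4 µM × 0.5 = 2 µM, which lies within the range you have already measured.

Seed the flasks to reach your usual density, dose on Thursday and collect exactly 24 h later, alongside untreated controls. Wash and digest the cells as you did for the reference, keeping an aliquot for cell count and mean volume. Divide the chromium amount by the product of those two numbers, then subtract the untreated background. Friday's measurement will itself show how close you came to the target, so you can book the instrument without any additional pilot.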